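Nearly all the dye meant for Gag virus-like particles can end up on the minority of cell-derived vesicles purified with them. I note that the bulk signal looks excellent even while most of the intended particles remain dim.

My other reading concerns S9.6, an antibody used to detect DNA:RNA hybrids. It also binds leftover double-stranded RNA, so a dark spot may contain little hybrid. In both cases I would be crediting my target with a bystander's signal.

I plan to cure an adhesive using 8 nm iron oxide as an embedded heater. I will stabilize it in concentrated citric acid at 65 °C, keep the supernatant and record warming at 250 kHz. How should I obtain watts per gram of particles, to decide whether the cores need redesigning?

My grams must refer to the working component alone, since any inclusive measure will add bystanders. Here those are the dissolved complexes and tiny fragments that warm citric acid etches off, often about half the iron. An iron assay counts them although they scarcely heat. With that inflated denominator, I might abandon good cores.

I'll take the mass from the final fluid's spontaneous moment. That means freezing a measured aliquot, sweeping to 5 T, subtracting water and holder, and extrapolating the high-field line to zero field. Dividing by about 50 A·m²/kg gives the aliquot's magnetic mass. I'll scale that to the heated volume, divide power by it, and use total iron only as a cross-check.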